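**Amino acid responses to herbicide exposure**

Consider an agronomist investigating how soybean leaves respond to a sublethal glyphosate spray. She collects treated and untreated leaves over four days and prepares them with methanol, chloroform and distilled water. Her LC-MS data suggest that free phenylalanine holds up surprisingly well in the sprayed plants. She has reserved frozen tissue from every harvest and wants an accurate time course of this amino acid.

The telling detail is that glyphosate-treated tissue was partitioned without buffer. Glyphosate can raise arogenate, which even slight acidity turns into phenylalanine, potentially concealing a real decline.

She should partition fresh extracts with chilled 1% 2-amino-2-methyl-1-propanol (pH 10), freeze-dry the aqueous layer, and reconstitute it in 80% methanol containing 1 mM NaOH. Arogenate also converts within the instrument, so zwitterionic HILIC must separate the two signals at m/z 164.071 in negative mode. Only the earlier, matching the standard, represents phenylalanine.

The error's size in soybean is uncertain, so she should compare both preparations.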